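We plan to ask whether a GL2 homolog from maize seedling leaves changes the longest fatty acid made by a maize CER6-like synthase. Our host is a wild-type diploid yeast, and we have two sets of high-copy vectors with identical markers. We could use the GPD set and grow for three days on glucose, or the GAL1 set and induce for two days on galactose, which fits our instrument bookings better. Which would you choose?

These look like two routes to one measurement, but you are measuring how far a pathway can go inside a living cell. Changing the promoter, the food and the age of the culture changes the setting in which that pathway works, and may alter which products appear as well as their yield.

For maize pairs, the direction is known although the explanation isn't. Your two-day option roughly doubles very long chain fatty acids while leaving the longest at 28:0. Your three-day option brings out 30:0. The shorter protocol is especially deceptive because the increase persuades you that the assay has worked, and you would report that the homolog governs amount alone.

Choose GPD and move the booking, since the regime can settle whether you see extension at all. Use selective glucose medium at 30°C, and don't trim the 72 hours, as time may be part of the effect. Grow empty-vector and both single-gene controls alongside, and run a dilute 30:0 standard. A longer product unique to the pair supports extension. Repeat in a second diploid, and regard any ceiling as tentative until it holds across hosts and regimes.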